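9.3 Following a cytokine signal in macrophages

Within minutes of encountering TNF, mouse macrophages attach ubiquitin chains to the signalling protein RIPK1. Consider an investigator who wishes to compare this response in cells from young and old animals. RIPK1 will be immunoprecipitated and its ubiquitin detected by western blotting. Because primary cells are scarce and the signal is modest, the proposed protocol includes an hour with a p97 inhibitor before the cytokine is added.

A burst of ubiquitylation requires a ready supply of ubiquitin. Inhibiting p97, like inhibiting the proteasome, leaves ubiquitin held in older conjugates and probably shrinks that supply. The resulting loss of new chains can exceed the gain from slower removal, so a treatment intended to strengthen the signal may largely suppress it.

The assay should therefore be established without inhibitors. Cells are lysed under denaturing conditions at several early times, such as 2, 5 and 15 minutes, with an unstimulated control for each treatment. The response is calculated as follows:

Relative modification = (ubiquitin ÷ recovered RIPK1) ÷ (the same ratio in unstimulated vehicle cells).

Support for this precaution comes from UV responses in human cells, and laboratories have not all found the same thing. Its relevance to macrophages should be tested by comparing vehicle, pretreatment and addition together with TNF. Simultaneous addition is unproven and is justified only if it improves on vehicle. Parallel declines in free ubiquitin and in modification of a second induced substrate would support depletion as the cause.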